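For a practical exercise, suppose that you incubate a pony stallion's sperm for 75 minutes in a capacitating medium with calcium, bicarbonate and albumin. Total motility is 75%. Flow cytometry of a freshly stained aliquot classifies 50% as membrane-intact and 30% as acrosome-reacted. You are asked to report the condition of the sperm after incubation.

**Can these figures all be right?**

No. Swimming requires intact membranes, yet integrity trails motility by 25 points.

**What distorted them?**

Motile sperm joined head to head and were gated out. Dead sperm became overrepresented, lowering apparent integrity and raising total acrosome reaction.

**How should you repeat the measurement?**

Apply fixable viability dye and then 2% paraformaldehyde, since separation harms living cells. Wash, disperse in 1% Triton X-100, wash again, and stain with FITC-PSA in Accumax. Count PSA-dim cells as reacted, and confirm that integrity now approaches or exceeds motility.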